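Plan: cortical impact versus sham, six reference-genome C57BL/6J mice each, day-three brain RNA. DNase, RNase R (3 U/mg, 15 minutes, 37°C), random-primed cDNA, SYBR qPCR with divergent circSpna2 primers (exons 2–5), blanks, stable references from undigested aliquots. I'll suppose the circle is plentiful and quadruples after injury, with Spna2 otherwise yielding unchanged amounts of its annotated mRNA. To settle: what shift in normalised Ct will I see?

Let's follow one circle from the brain to the plate. By day three it has four times as many companions in injured tissue as in sham. Once the tissue is lysed, nothing makes more, and having no free ends protects it from exonucleases. It passes through DNase intact, then sits for 15 minutes with RNase R, which needs a 3′ end to start. Any occasional nicking should cost both groups a similar fraction. Random primers then copy it, and our divergent primers recognise the join from exon 5 to exon 2.

Could something else present that same join? We would need duplicated or rearranged exons in the genome, or a scrambled linear transcript. These are reference-genome mice, the DNA is digested, and we have stipulated that Spna2 otherwise makes its annotated mRNA, on which our primers face away from each other. Template switching during reverse transcription might create a rare mimic, but even a background equal to a tenth of the sham signal would only reduce fourfold to about 3.7-fold. With a plentiful circle, we should expect less than that.

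We should also check the enzyme dose, because 3 U/mg is a thousandth of the customary 3 U/µg and may be a unit slip. Taken literally, it would leave much of the linear RNA intact. That would undermine a claim of RNase R resistance, but surviving mRNA still lacks our junction, so the comparison holds. Our references come from undigested aliquots, so they are unaffected either way.

With matched inputs and near-perfect amplification efficiency, we should see the normalised Ct fall by about two cycles after injury. That is a ΔΔCt of about −2 for injured minus sham, corresponding to the fourfold increase.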